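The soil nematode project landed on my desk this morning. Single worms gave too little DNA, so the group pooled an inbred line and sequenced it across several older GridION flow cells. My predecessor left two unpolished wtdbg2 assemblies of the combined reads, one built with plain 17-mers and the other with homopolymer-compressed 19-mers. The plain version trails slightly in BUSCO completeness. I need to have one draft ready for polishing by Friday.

Trailing overall does not make it a subset. Each seeding probably finds overlaps the other misses, so picking the leader could cost me genes and contiguity. What I need first is the list of BUSCO identifiers complete only in the plain version, plus an alignment showing where its contigs cross the leader's breaks. If either turns something up, I will try quickmerge with the compressed version as query. Then I will compare all three unpolished, keeping the merge only if it is more complete and contiguous, with steady duplication and believable length.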